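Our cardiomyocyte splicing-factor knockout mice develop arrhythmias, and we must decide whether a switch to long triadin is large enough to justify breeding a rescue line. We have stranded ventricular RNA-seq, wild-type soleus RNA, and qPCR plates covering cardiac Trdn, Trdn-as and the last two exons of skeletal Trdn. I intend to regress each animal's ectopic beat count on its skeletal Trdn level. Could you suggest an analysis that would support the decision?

Your skeletal amplicon lies downstream of the Trdn-as promoter. In mouse heart, that promoter also fires in the sense direction, and the resulting non-coding RNA joins an unannotated first exon to the remaining Trdn exons. Your predictor therefore adds two transcripts together. The extra one could supply most of the control signal, although its share hasn't been quantified, so a strong switch could look too small to pursue.

Rerun the cDNA with the forward primer upstream of the internal promoter. Go from the last sequence common to both isoforms, near exon 8, into skeletal exons 9–10 or their equivalents in your annotation. Avoid the cardiac terminal sequence, and insist on a spliced product, because Trdn-as itself reaches exon 8.

Express both old and new assays relative to soleus as Q = E^(soleus Cq − ventricle Cq), with E the per-cycle amplification factor. A large distal excess suggests internal initiation, which your stranded reads can corroborate.

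Use the upstream values, normalised to reference genes, in the regression. Before breeding, check protein size, since that junction cannot distinguish TRISK95 from TRISK51.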